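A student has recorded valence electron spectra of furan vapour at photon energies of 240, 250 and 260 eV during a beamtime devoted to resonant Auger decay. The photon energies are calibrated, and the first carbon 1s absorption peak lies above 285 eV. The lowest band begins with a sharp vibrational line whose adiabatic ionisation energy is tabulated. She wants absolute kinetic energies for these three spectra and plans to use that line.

Her plan is sound, as we can see by deriving the correction.

Energy conservation gives an electron leaving behind an ionic level of binding energy BE the kinetic energy

KE_true = hν − BE.

Contact potentials and analyser offsets displace the reading by an approximately constant amount, so

KE_true = KE_measured + Δ.

For a feature of known binding energy BE_ref, observed at KE_ref, these combine to give

Δ = (hν − BE_ref) − KE_ref.

This requires the feature to be identified correctly. If the supposed origin actually carries vibrational energy E_vib, KE_ref is lower by E_vib, and every corrected kinetic energy comes out too high by that amount.

That mistake becomes likely when the photon excites a core resonance. The nuclei move before the core hole decays, redistributing vibrational intensity and sometimes hiding the origin. One then compares each band with its direct counterpart and calibrates on the one whose envelope changes least.

Here, however, even the highest photon energy is some 25 eV below the first carbon resonance, and the oxygen edge is much further away. No core-excited state is appreciably populated. These are direct photoelectron spectra with ordinary Franck–Condon intensities, so the sharp line is the familiar origin. She can proceed as usual.

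1. Set BE_ref to the tabulated adiabatic ionisation energy.
2. Fit the origin line in each spectrum to obtain KE_ref.
3. Calculate Δ using that spectrum's photon energy.
4. Add Δ to its whole kinetic energy axis.
5. Combine the uncertainties of the photon energy, the tabulated value and the fitted position.

All three spectra are then on an absolute scale.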